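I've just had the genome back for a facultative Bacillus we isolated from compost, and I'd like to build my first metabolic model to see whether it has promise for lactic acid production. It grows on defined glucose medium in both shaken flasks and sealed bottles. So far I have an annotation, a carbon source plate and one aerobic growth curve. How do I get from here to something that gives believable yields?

Build an automated draft, then calibrate it against measured fermentation data. I would start with the cultures, since a few bottles will show the strain's promise sooner than the model can.

- Grow triplicates aerobically and in nitrogen-flushed bottles, using defined medium with about 10 g/L glucose and 100 mM MOPS. Take five or six time points for OD, pH, glucose, lactate, acetate, formate, ethanol, acetoin and 2,3-butanediol, and calibrate OD against dry weight.
- Draft the model with CarveMe's Gram-positive template, or KBase if you prefer not to code. Gap-fill on your actual medium.
- Curate fermentation and respiration in COBRApy, using the B. subtilis model iYO844 as a reference. Run MEMOTE, confirm that it cannot make ATP without substrate, and compare it with your carbon plate.
- Fit ATP maintenance separately for each condition, ideally at several growth rates. Aerobic values can badly distort anaerobic predictions.
- Predict an experiment you did not fit, and use flux variability analysis to report a lactate range, since growth optimisation often favours acetate and ethanol.

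The ceiling is 1 g lactic acid per gram of glucose, and above about 0.8 is promising. If acid stalls growth, retest with pH held near 6.5. Also try 45 to 50 °C and check D/L purity, because thermotolerance and optically pure product would make a compost isolate much more attractive.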